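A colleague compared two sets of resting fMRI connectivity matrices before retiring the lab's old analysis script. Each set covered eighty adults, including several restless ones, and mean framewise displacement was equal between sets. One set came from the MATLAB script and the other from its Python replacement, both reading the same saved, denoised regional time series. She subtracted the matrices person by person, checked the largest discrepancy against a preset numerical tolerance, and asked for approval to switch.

Her check is the right one. Equal mean displacement deserves a closer look when two sets of matrices come from different people or different sessions. One set may then contain more sudden jerks or slow, persistent movement, which an average conceals. A reviewer should in that case request principal components of the motion traces' features as covariates, along with a test for leftover motion effects.

Here, both scripts read the same time series. Every jerk and drift, and every artifact left by denoising, enters both calculations identically. There is no difference in head movement between the sets for additional covariates to explain. Any discrepancy must come from the computation, such as rounding, the handling of missing values, or whether the Fisher transform was applied.

She should proceed with the paired comparison as it stands and keep the restless participants in it. If the largest absolute difference is within tolerance, she can record the software versions and adopt the new script. If it is outside tolerance, she should follow the affected connection through both programs until their values diverge.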